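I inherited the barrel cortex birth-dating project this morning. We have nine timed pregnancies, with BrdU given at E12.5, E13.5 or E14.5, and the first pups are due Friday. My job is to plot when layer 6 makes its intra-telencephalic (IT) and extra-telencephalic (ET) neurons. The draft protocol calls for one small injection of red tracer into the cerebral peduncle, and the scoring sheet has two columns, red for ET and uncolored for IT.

What would land in that second column? A small peduncle injection catches mostly E13.5 neurons and almost none from E12.5. Those oldest cells don't label from the callosum either, yet I would call them IT and could draw the birth order backward.

I need a signal for IT itself. Young IT neurons broadly send axons into the callosum, and many later withdraw them, so surgery must happen at P5. Waiting until maturity would cost about two thirds of my layer 6 labeling. I must also fill the tract directly, since a cortical deposit reaches only some axons.

I'll use green 0.5% cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Each site gets about 460 nl across depths of 1.05–1.35 mm, at 9 nl per second or slower. Two-hour pilots will check placement.

At P10, I'll count the opposite side, keeping brains with most upper-layer neurons and roughly 30% of layer 6 labeled. My IT fraction is green BrdU neurons over all excitatory BrdU neurons for each date. Some pups will still get red tracer, which should barely overlap. Cells with neither color get a third column and a TLE4 stain.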